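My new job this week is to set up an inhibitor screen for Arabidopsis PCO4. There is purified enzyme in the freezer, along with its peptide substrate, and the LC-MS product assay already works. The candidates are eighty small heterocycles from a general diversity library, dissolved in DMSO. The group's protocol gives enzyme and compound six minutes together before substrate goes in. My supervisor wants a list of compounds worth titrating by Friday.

Is there any reason to change that six-minute wait? There would be if I were testing unreactive peptides modelled on the substrate. Those can prime PCO4 to run several times faster than its control, hiding inhibition, and I would add them along with substrate. But these are general library heterocycles, unrelated to the peptide. The concern doesn't carry over, and the wait will help me catch slow binders. I'll use the protocol as written.

First I need a double-strength enzyme solution at pH 8, with 0.2 µM PCO4, 40 µM Fe(II) and 2 mM ascorbate. The compounds go into that at twice the screening concentration, and I'll look for precipitation as I add them. Vehicle wells get the same amount of DMSO. I want several of those spread across the plate to show the scatter, plus enzyme-free blanks for background oxidation.

The starting solution will contain 40 µM substrate and 10 mM TCEP. Once enzyme and compound have had their six minutes at 25 °C, I'll add an equal volume of it, staggering the rows so that they all wait equally long. Samples go into formic acid at 0, 0.5, 1, 1.5, 2 and 5 minutes.

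For the analysis, I'll take the slope over the straight part of each time course, dropping the last point wherever the curve has begun to flatten. Dividing by the mean vehicle slope gives the fraction of activity remaining. Anything below one by more than the vehicle scatter gets repeated. I'll also run freshly diluted enzyme once to see how much activity the wait costs.

Friday's list will be the compounds that inhibit again on repeat. Their titrations will keep the same preincubation, so that the potencies can be compared directly with the screen.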